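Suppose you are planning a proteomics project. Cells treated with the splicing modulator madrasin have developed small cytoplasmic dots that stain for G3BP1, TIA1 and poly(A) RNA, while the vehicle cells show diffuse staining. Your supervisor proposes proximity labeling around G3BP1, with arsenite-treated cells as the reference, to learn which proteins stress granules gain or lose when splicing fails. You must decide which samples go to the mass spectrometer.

Before choosing samples, ask whether you would be comparing the same structure. Those three markers also label other assemblies, so your list of "lost proteins" could simply describe a different object.

With arsenite granules alongside, take line profiles for eIF3b, eIF4B and RPS6. Try dissolving the dots with cycloheximide (100 μg/ml, 30 minutes) and preventing them with ISRIB (5 μM, 3 hours), and measure phosphorylated over total eIF2α. Judge the results together, since noncanonical granules can fail individual tests. Madrasin dots lack all three proteins, resist both drugs and form without extra phosphorylation. Call them stress-like granules. They have not even been shown to result from splicing inhibition.

Now give vehicle or pladienolide B, each with and without 0.25 mM arsenite for the final 30 minutes. Expect prolonged splicing inhibition to nearly eliminate canonical granules, something resting cells could never reveal. For proteomics, choose an earlier time when arsenite still produces granules, and include matched unstressed samples. Find that time yourself, because the evidence covers few cell lines.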